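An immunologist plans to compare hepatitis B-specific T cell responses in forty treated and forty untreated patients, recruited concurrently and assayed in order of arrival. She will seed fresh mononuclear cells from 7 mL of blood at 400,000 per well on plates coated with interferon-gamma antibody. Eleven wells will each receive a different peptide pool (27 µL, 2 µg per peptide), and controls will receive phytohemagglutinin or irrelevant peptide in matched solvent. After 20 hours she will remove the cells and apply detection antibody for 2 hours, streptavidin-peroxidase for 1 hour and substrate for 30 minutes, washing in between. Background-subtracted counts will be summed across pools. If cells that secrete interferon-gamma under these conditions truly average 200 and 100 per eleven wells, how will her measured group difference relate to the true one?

Her measured difference should be close to the true one, about 100 spots per eleven wells, or twofold. Each secreting cell leaves roughly one spot, and subtracting the irrelevant-peptide control removes background.

Pipetting, washing and development vary between runs, but to bias the comparison they would have to track treatment group. Concurrent recruitment and testing in order of arrival spread that variation over both groups. Assuming technical scatter of roughly 20% per patient, forty patients per group leave only about seven spots of technical error in the difference, far too little to create or hide a gap of 100. Variation between patients will widen the confidence interval without shifting the expected result.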